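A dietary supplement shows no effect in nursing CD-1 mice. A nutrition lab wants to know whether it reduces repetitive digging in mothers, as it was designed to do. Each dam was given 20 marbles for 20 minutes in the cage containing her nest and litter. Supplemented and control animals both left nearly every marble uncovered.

Suspect that the pups are suppressing burying, leaving nothing to reduce. C57BL/6J dams with litters bury about one marble in twenty, even in unfamiliar cages. This is unconfirmed for CD-1, so compare untreated dams with and without pups.

Keep the litter warm and out of earshot, acclimate the mother alone for 30 minutes, and then test. If control counts rise clearly, rerun the supplement comparison that way. Do not substitute nonlactating females, since repeated low-dose citalopram, for example, can suppress burying in separated dams yet leave virgins unchanged.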